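When you coat a porous thermoplastic scaffold by pressing in concentrated ceramic slurry, pressing slowly at 1–5 mm/min leaves a sparse coating, even though you reach the target force. Uptake rises with speed until about 100 mm/min, where ceramic makes up roughly 6–8% of the finished weight, and going faster adds nothing. The shortfall at low speed is bench experience, with no figure for its size. Press at 100–200 mm/min.

One possible reason is that slow pressing lets water escape, leaving the slurry too thick to enter the pores. Another is that fast pressing packs particles more firmly against the struts, so more survive washing. Pressing fast helps either way.

This holds for printed polylactic acid with 400 µm pores and 60% w/w aqueous calcium carbonate with particles below 30 µm, in a mould that lets some water out. The amounts below are for that system. Check before relying on them with other materials, pore sizes, dilute slurries or sealed moulds.

1. Compress a spare scaffold and choose a peak force below yield, because loading past yield deforms it. Nominal pressure is force divided by bore area, so 1200 N in a 12 mm bore gives about 10 MPa.
2. Add 1 mL of slurry for a scaffold 9.8 mm wide and 7 mm tall.
3. Press at 100–200 mm/min straight to the target force. Partial dewatering is enough. Check for overshoot on a spare, and try lowering the stop trigger first if it occurs.
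4. Unmould the scaffold, leaving the packed powder in place for support. Heat just above the polymer's melting peak, here at 155 °C, for 45 minutes. An hour narrows the pores below 300 µm.
5. Cool, sonicate in water for 30 minutes, and dry.
6. Calculate the coating fraction as mass gained divided by final mass, and section a scaffold to inspect the interior.

Expect particles inside the scaffold, about 60% surface coverage, and pores narrowed from 400 to about 350 µm. Halving the reduction in pore width suggests a layer of 10–30 µm. Coated and untreated scaffolds are not a like-for-like comparison, however, because pressing and heating could also narrow pores by making the polymer flow.

If your system differs substantially, press a few scaffolds at 5, 100 and 200 mm/min to the same peak force, then heat, wash and weigh them identically. Choose a speed where mass gain levels off, and try adjusting the heating first if all are sparse.

By default, press at 100–200 mm/min straight to a force below yield.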